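## Stress changes which cells are quiescent

In cultured human epithelial cells, stress rapidly sends cycling cells into CDK2-low quiescence, from about a fifth to most of them, depending on the stress. A common test of whether quiescence protects cells is to label them as quiescent or cycling, apply stress, and compare survival. Assuming those labels hold is unsafe: the "cycling" group can become largely quiescent, so similar survival does not rule out protection. Converters may gain protection themselves and lift that group's survival.

## Follow lineages through treatment

One workable approach uses subconfluent cells expressing the CDK2 reporter DHB-mVenus and a fluorescent H2B marker. Image every 12 minutes for 16–24 hours, exchange half the medium for 2× drug, and continue for about two days. Read CDK2 activity as the reporter's cytoplasmic/nuclear ratio.

Separate already quiescent, converting and persistently cycling lineages. Count conversion when a cycling cell's daughters stay at or below 0.5 from 3 hours after anaphase, or its activity falls below 0.6 without mitosis. Score death as H2B condensation without division, end each lineage when its last member dies, and plot Kaplan–Meier curves. Tracking reveals conversion whether or not quiescence protects.

Also compare wild-type cells with p21 knockouts, which lack spontaneous quiescence, under both stress and vehicle. These groups are fixed before treatment.

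## Interpret the differences

In these epithelial cells, persistently cycling lineages survive worse than the other two classes, though that comparison counts cells that die before they can convert as persistent, which may inflate the converters' advantage. To check this in your system, classify lineages still alive at a fixed time after dosing and count only subsequent deaths. If the advantage vanishes, do not credit conversion with it.

Cells lacking p21 survive stress substantially worse than wild type and rarely die unstressed. This supports protection by quiescence, but p21 also affects apoptosis and could protect that way instead.

## Scope and default

These patterns hold in nontransformed MCF10A cells under genotoxic, oxidative and unfolded-protein stress over about two days. Survival in cancer lines, primary cells and tissues is untested, as is regrowth after stress. In other systems, assume labels can change and treat protection as an open question.

By default, keep reading CDK2 activity after treatment, analyze the three classes separately, and cross-check the result in p21-knockout cells.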